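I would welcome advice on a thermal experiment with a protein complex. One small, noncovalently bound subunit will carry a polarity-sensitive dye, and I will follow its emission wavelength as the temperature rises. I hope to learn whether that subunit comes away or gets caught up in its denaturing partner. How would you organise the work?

A labelled subunit can be bluer free than bound. AEDANS on the myosin essential light chain is, by about 5 nm, so a blue shift need not mean burial. A blue step on heating is established for that dye in the C-terminal half of LC1 on isolated skeletal heads. Your dye, site and protein need their own comparison.

1. Purify both the labelled subunit and the complex away from unreacted dye. Residual dye can redden a sample and conceal the difference you are looking for.
2. Record several spectra of the free subunit and of the unheated complex. Keep the labelling position, buffer and temperature identical, and use the repeats to judge whether a small difference is real.
3. Heat the subunit alone on the schedule you will use for the complex, since its own emission may change.
4. Melt the complex. If it gives a blue step, ask whether the free subunit was ever bluer than the unheated complex.
5. If it never was, release cannot be the whole explanation, and you should look for burial or aggregation. If it was, retain both release and burial.

This comparison has been applied to myosin heads, though not tested against other approaches. It tells you only whether release is capable of shifting the emission blue.

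You may be tempted to settle the matter by centrifuging. Subunit in the supernatant will not do that, because some copies can leave while the dye on others becomes buried. A spin also cannot tell you when they left, since the partner has to aggregate before it pellets. Nor does a clear solution exclude burial in soluble complexes.

With a bluer free subunit, call the step release only when independent evidence matches release to both its timing and its amplitude. Otherwise, present it as a thermal change in the dye's surroundings, with both explanations open.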